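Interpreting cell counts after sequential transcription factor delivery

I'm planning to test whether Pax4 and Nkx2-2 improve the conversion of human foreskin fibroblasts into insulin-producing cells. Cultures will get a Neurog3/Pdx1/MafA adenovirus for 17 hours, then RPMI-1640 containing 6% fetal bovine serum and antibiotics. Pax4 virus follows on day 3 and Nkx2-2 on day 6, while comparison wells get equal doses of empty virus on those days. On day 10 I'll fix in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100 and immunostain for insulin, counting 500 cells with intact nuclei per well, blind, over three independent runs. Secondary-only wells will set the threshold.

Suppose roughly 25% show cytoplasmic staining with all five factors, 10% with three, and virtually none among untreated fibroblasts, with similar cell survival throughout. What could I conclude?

You could conclude that adding Pax4 and then Nkx2-2 raises the proportion of insulin-positive cells about 2.5-fold by day 10, provided the gap holds in each run. Empty virus matches the viral load, and similar survival argues against selective cell loss.

Cells can stain after absorbing insulin from their medium, but yours has no added insulin, and 6% serum supplies only traces, shared by both groups. With intact cells scored and untreated fibroblasts negative, the staining is reasonably read as insulin production.

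The improvement belongs to the two factors together, since neither was tested alone. Calling these cells functional beta cells would require evidence of glucose-stimulated secretion.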